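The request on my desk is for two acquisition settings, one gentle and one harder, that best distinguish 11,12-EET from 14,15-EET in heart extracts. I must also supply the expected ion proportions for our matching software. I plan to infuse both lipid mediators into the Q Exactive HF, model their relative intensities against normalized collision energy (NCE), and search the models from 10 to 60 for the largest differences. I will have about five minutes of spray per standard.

Before searching any model, I need to find the energy at which each measured spectrum begins to move. Lipid mediators on this instrument often sit on a plateau, with nearly fixed ion proportions, until about NCE 18. Fitted curves can keep sloping through that region. My search could then favor 11 over 16 for a difference that exists only in the fits, and I would hand the software false proportions.

Five minutes is enough for the full sweep, which needs about two. I will record NCE 10 to 60 in steps of one, at about 16 scans per step. I will extract ions within 5 ppm, divide each intensity by the total for its scan, and mark any plateau's edge separately for the two isomers.

Next I will fit every ion with a shifted, scaled log-normal curve:

I(E) = s / [(E+δ)σ√(2π)] × exp(−[ln(E+δ)−μ]² / (2σ²)).

E is the NCE, s sets the height, δ is the shift, and μ and σ govern position and width. I will run bounded least squares from a grid of starting values, keeping σ and E+δ positive, and retain the fit with the lowest Akaike information criterion. I need more than four energies with the plateau counted once, which the sweep should easily supply.

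Then I will plot residuals against energy. For full sweeps of these mediators they are generally well under 0.1 in relative intensity, but either end can be systematically off. If the low end is poor, I will try dropping the plateau points from the fit. That is not a guaranteed cure, so I will keep the refit only if residuals above the edge improve.

Finally, I will assemble each isomer's profile from measurements within its plateau and predictions above it. I will choose the two settings from those profiles and export the same values to the software.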